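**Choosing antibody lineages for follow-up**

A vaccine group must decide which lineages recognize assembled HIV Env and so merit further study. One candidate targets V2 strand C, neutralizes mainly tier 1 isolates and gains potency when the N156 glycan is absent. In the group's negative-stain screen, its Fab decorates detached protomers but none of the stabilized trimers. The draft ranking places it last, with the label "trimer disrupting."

A ranking of this kind is valid only if the screening antigen displays the relevant conformation. Closed Env buries some V2 surfaces against adjacent protomers. Occluded-open Env exposes them through outward rotation while remaining trimeric and keeping V3 covered. An antibody requiring that state can produce the observed images without disrupting anything. Increased neutralization upon loss of the apex-stabilizing N156 glycan is the signal to rescreen.

Dock the Fab-protomer reconstruction into both conformations. If it clashes only in the closed one, prepare a soluble N156Q trimer that retains N160 and its other stabilizing features. Previously undetectable complexes may then appear clearly.

Certain N156 mutants bind PGT145 weakly and produce more non-native particles. Measure binding before PGT145 purification, and consider 2G12 instead if the Env recognizes it. Follow with size exclusion and establish trimer integrity by EM. Then image mutant and parent with Fab, and the mutant alone.

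Bound open trimers justify reclassifying the lineage, although they do not imply neutralization breadth. Because this approach rests on few antibodies, a negative result warrants trying a second Env background before rejection.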